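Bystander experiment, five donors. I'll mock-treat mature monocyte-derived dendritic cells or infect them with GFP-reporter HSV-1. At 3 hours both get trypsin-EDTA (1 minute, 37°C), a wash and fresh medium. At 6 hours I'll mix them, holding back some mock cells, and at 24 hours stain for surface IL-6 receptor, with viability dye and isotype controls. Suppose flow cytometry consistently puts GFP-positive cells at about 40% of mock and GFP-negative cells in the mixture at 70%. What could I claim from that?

I could claim that HSV-1 lowers surface IL-6 receptor on infected mature dendritic cells by about 60%, and on GFP-negative bystanders in the same culture by about 30%. The effect therefore extends beyond cells with detectable viral reporter expression.

Could the trypsin have clipped off the receptor? It might remove some at 3 hours, but to explain this result it would have to leave a deficit that differed between groups 21 hours later. The exposure lasts only a minute, the cells have most of a day to replace surface protein, and the mock cells get identical treatment. In particular, the mock cells that go into the mixture and those held back have the same trypsin history. It cannot reasonably account for the gap, so the step stays, and it usefully limits carry-over of surface-bound inoculum.

The viability dye excludes dead cells, and the isotypes give a check on nonspecific binding. I'll compare background-corrected median fluorescence across the three populations, paired within donor with n = 5, and plot each donor as a percentage of its own mock.

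In the write-up, bystander will mean GFP-negative at 24 hours. The route of the effect, whether soluble factors, transferred viral material or cell contact, is a follow-up question for supernatant transfer or transwells. The finding itself is a strong loss of surface receptor on infected cells and a smaller, consistent loss on their GFP-negative neighbours.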